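In calcium imaging of worm sensory neurons, a promoter mutant and a null of the same gene can give opposite answers. One neuron answers CO2 with a dip, a late rise, and a removal spike three to four times the rise. The rise grows in the promoter mutant but disappears from null recordings, so the promoter mutant alone suggests that the rise does not need the gene. Both alleles impair avoidance, appear to lose the dip, and leave some response. Your best bet is to judge requirement from a true null, scoring each phase separately.

The likely reason is that the promoter allele leaves some gene function in the neuron. However, this is not a like-for-like comparison. The sensor's promoter depends on the gene, so the null is dim and needs longer exposures, while bench experience puts the promoter mutant at normal brightness. A weak signal could hide the rise, and strain background or gene loss in other neurons could also remove it.

Cross the same sensor into both mutants. Keep and genotype dim animals, because picking bright ones may discard nulls. Longer exposures are workable for the null, but are not shown to restore sensitivity to a small rise. Give each mutant wild-type controls at matching settings. Aim for 10–20 animals per genotype over several days, using three-minute pulses of 3% CO2 in 21% O2.

Calculate (Rf − R0)/R0 from the YFP/CFP ratio for each phase, since averaging can cancel the dip against the rise. For the dip, take R0 at 30–10 seconds before onset and Rf at 10–30 seconds after. For the rise, use the last 30 seconds before onset and the last 30 seconds of the pulse. For the spike, use 16–8 seconds before removal and 8–16 seconds after.

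If a phase vanishes in a dim null, image both mutants and wild type in the same sessions, including wild type dimmed to the null's signal at the same exposure. If dimmed wild type loses the phase, first try a brighter sensor on a promoter independent of the gene; otherwise, treat the difference as biological and test its source by cell-specific rescue.

This disagreement holds for tax-2(p694) and the null tax-2(ot25) in C. elegans AFD neurons expressing gcy-8-driven YC3.60. The promoter allele remains adequate for showing that CO2 avoidance and BAG neuron responses need the gene, since it nearly or fully abolishes them. For other genes, stimuli or organisms, check before treating a regulatory allele as a null.

By default, image a true null alongside the promoter mutant and matched wild type, plan for a dim sensor, and score each phase separately.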